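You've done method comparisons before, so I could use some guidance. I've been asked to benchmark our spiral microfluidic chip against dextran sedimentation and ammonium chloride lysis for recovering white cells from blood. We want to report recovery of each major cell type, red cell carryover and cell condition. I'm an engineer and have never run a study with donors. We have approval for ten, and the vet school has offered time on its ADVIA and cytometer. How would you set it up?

Split each donor's EDTA blood across all three methods, starting within two hours and rotating the order. Pilot with two donors, then freeze the protocol for eight.

- For recovery, divide output by input cell numbers (concentration times volume) for each type. Use the cytometer with counting beads and CD45, CD14, CD16, CD3 and CD19, staining starting blood without washing.
- Report carryover as red cells per white cell, using CD235a, since dilute outputs can fall below the ADVIA's range.
- Assess condition with a viability dye and CD11b/CD62L for activation, against untreated blood.

Use the ADVIA's human setting and baso channel for totals, but take differentials from cytometry, checked with cytospins. Even gentle dextran isolation makes neutrophils release peroxidase, so the ADVIA reads some as monocytes, which would bias your comparison. Match final buffers, and report within-donor differences with confidence intervals, counting donors as your n.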